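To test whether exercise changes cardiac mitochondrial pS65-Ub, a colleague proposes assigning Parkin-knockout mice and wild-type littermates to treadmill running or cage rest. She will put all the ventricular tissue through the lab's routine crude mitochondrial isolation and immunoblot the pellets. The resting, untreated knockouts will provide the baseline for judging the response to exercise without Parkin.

A mitochondrial fraction can show almost no rise in pS65-Ub when the animal it came from has a large one. This happens in untreated parkin-null flies, where direct lysis reveals the accumulation. Fractions from the same mutants do detect the mark after paraquat. Should mouse heart behave similarly, she could underestimate the resting level and misjudge the effect of exercise.

Before committing the cohort, she should divide minced ventricle from resting knockouts and littermates between her isolation and direct lysis. For the latter, homogenise in cold RIPA with protease and phosphatase inhibitors, hold on ice for 10 minutes, and clear twice at 21,000 × g, for 5 and then 10 minutes. Blot 30 µg of each preparation side by side at one exposure, with Pink1-knockout heart to confirm specificity. The test is whether any knockout excess in lysate is preserved in the pellets.

I recommend approving the study with a piece of every heart reserved for whole lysate, which should be the primary readout until the fractions pass that test.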